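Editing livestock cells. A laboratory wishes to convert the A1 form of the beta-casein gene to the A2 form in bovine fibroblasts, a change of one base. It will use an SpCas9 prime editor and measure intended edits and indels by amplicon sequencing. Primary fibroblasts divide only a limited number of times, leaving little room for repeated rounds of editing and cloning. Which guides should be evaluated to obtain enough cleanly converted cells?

The candidates should include nicking guides that match the edited sequence, called PE3b guides, at both NGG and NAG PAMs. Conventional searches ignore NAG, which SpCas9 recognizes inefficiently. They can thus leave the designer with no second guide, or with a PE3 guide that also nicks unedited DNA and may add indels.

Weak recognition does not make a guide useless. In a mouse cell line, at least one target is edited moderately better with an NAG PE3b guide than with no nicking guide, and indels are rare. The editor in that case is plasmid-borne, and the pegRNA also writes silent changes. For cattle cells, this justifies a place in the screen.

The screen uses the bovine fibroblasts and the intended delivery method. Triplicate cultures receive the NAG guide, the leading NGG guide or a non-targeting guide, with equal editor, pegRNA and total guide amounts. Untreated cultures establish background. After sequencing, the laboratory excludes conditions with excessive indels and clones from the one with the highest remaining A2 conversion, whether or not it includes a nicking guide.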